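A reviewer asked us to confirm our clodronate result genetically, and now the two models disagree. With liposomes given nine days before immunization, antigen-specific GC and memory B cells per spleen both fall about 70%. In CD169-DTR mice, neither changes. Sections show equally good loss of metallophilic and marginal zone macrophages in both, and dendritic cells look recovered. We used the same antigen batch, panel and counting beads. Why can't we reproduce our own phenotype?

My best bet is that clodronate shrank the whole B cell pool, lowering both counts together. This varies between labs, so check total B cells in both models. Express each subset as a percentage of B cells, reporting overall loss separately. Unchanged percentages suggest general loss rather than failed priming, provided precursors shrink proportionally (check unimmunized mice).

Liposomes also kill red pulp macrophages and other phagocytes, and can reduce marginal zone B cells. If percentages fall too, compare F4/80 macrophages, marginal zone B cells and follicular architecture in both models on immunization day.

Next, check depletion duration, since the DTR mice could recover mid-response. Section spleens during the response, and repeat toxin dosing if needed.

The most telling follow-up is clodronate versus PBS liposomes in toxin-treated DTR mice, alongside toxin-treated wild types. If clodronate still cuts responses with CD169 cells absent throughout, their loss alone can't explain it. Immunizing three to four weeks after liposomes, once red pulp macrophages recover, helps narrow the target. Report both models and soften the CD169 claim.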